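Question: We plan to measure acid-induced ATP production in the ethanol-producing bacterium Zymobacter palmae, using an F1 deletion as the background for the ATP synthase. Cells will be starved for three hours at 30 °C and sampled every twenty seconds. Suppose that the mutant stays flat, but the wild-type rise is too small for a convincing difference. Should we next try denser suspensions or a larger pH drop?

Best answer: Either might enlarge the difference, but both keep the assumption that your deletion changes only one thing. Removing a part often disrupts other processes that relied on it, and their loss gets counted under the target's name. In one DNA polymerase, cutting out a loop cripples the enzyme because the cut includes a hinge residue that contacts DNA. Spare that residue, and the loop proves dispensable in the same assay.

Here the unnoticed casualty could be substrate-level ATP production. A mutant unable to make ATP by any route stays flat whatever the source of the wild-type rise, so a stronger signal might just give you a more precise overestimate. Zymomonas, which ferments sugar by a similar route, gives grounds for suspicion. Its starved F1 deletion makes little ATP from glucose, whereas its FO deletion handles glucose normally and still responds somewhat to acid. Nobody knows why, and your organism may differ.

Before optimising, add an FO deletion. Give separate portions of all three starved strains acid, a mock addition or 5 mM glucose, and express the changes as ATP per biomass above mock. A mutant that falls well short of wild type on glucose has an inconclusive acid trace. Use only one that passes for a provisional subtraction, and report any rise that it retains as unexplained.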